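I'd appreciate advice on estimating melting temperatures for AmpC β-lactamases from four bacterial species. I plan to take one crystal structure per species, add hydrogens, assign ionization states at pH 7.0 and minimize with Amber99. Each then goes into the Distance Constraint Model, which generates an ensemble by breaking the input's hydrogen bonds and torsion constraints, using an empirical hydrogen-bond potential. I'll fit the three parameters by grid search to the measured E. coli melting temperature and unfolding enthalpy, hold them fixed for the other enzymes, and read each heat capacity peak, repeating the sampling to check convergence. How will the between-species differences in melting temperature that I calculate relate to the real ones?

The calculation depends on what each preparation step does to the hydrogen-bond network. Crystallization, ligands and cryocooling select particular side-chain positions. Adding hydrogens and assigning charges fixes ambiguous donors and acceptors. Minimization then tightens local contacts without erasing those choices. Because the model only breaks constraints present in the input, these accidents persist throughout the ensemble, and the empirical potential converts shifts of tenths of an ångström into appreciable energies.

For a protein this size, the unfolding entropy is roughly 0.4–0.6 kcal/mol/K, so an uncompensated error of 3–5 kcal/mol moves the melting temperature by around 5–10 K. A handful of hydrogen bonds among several hundred can supply that, and two crystals of the same enzyme can easily differ by more. Real differences between these homologues are probably only several to fifteen degrees. Fitting absorbs the E. coli structure's peculiarities, but fixed parameters cannot absorb those of the others. Repeated sampling merely converges on the same biased value.

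The calculated differences will therefore probably reflect structure choice as much as species, with unreliable sizes and possibly the wrong order. Several identically prepared structures per species should be run with the fixed parameters, accepting only differences that exceed the within-species spread. A dependable ranking requires measured melting temperatures.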